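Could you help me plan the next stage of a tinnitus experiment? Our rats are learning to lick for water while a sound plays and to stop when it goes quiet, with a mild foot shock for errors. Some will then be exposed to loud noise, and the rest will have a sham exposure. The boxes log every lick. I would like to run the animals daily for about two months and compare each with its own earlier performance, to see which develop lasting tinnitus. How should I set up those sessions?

The most important step is to keep a mild, intermittent, capped shock running after exposure, unchanged from training, in every rat. Switching it off seems sensible, since punishment might teach rats to treat tinnitus as silence. But unpunished suppression weakens, and even shams cross their baseline cutoff. Limited punishment holds controls steady while tinnitus-like licking can persist.

1. Randomly mix about 200 sound trials, covering five frequency bands, with 50 silent trials, all eight seconds long. Reward every third lick during sound and none during silence.
2. Find the lowest one-second shock that breaks each rat's spout contact, usually 0.25–0.75 mA. Withhold it during the first two seconds of silence.
3. By final training, shock no more than half of silent licks, with limits of two shocks per preceding band and ten per session.
4. Compute licks per silent trial for each preceding band. Drop lick-free runs that start with a sound trial, since an idle rat looks suppressed.
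5. Take the upper limit of four stable baseline sessions as the cutoff, typically about one lick per trial.
6. After exposure, leave the schedule and each rat's current alone, shams included.
7. Call the behavior lasting if at least one band consistently exceeds the cutoff through weeks five to seven. Nearly all exposed rats look positive early, and some remit and relapse.

Verify that shams stay within the cutoff, licking during sound is unchanged, and positive and negative rats have similar hearing thresholds. Finally, test negative rats three hours after salicylate (350 mg/kg intraperitoneally), with a saline control. Their silent licking should rise and then recover within five days.

Support for this approach comes from male rats exposed awake in both ears, so your incidence may differ. The behavior is not independent proof of tinnitus, and apparent recovery could reflect relearning.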